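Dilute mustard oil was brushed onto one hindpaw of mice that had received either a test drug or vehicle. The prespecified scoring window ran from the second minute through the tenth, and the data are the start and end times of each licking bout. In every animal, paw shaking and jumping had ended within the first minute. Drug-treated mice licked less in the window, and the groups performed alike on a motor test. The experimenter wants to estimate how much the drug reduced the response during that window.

The natural first step is to compare total licking, and a time budget shows why that works here.

Divide a window of length T into licking time L, time S taken by other pain behaviors such as shaking, and remaining time Q. Then T = L + S + Q.

Time spent responding is R = L + S, so a difference between groups obeys ΔL = ΔR − ΔS.

Licking therefore falls despite a rise in responding whenever shaking grows by more than the total does. This is the probable reason that sensitized mice can lick less while wearing a paw clip, and it is why that assay calls for timing shaking and scoring after release.

In this experiment, shaking and jumping were over before the window opened. Thus S = 0 in both groups, and ΔL = ΔR.

Proceed as usual. For each mouse, calculate L = Σ(bout end − bout start) within the window, then report the difference between group means with a confidence interval. With motor performance intact, less licking means a smaller pain response over that period.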